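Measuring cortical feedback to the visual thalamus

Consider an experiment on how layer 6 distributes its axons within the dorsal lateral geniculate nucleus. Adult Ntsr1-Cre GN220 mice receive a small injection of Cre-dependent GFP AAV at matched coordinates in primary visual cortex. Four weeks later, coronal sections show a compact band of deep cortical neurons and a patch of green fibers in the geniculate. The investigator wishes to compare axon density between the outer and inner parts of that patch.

The first decision in any Cre-based tracing experiment is whether the line's published description applies to the injected area. Most layer-selective lines were characterized in primary cortex, and they can label other cells in medial prefrontal cortex. There, Ntsr1-Cre gives mixed results between laboratories, marking either a few layer 5a neurons that innervate nucleus accumbens or mainly layer 6 neurons that innervate thalamus. Prefrontal work therefore requires confirming the founder line, counterstaining the layers and examining both targets in one's own animals.

The present injection lies in primary visual cortex, where GN220 is well established as a marker of layer 6 corticothalamic neurons. The standard interpretation holds, and the analysis proceeds as usual.

1. Inspect the injection site, as in any tracing study, and retain animals whose labeled cell bodies lie within the intended area.
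2. Take regularly spaced sections through the geniculate and immunostain for GFP. Native fluorescence misses thin axons and would underestimate their length.
3. Define the outer and inner sampling zones by the same anatomical rule in every animal, before measuring anything.
4. Acquire confocal stacks in both zones with the same objective, voxel size and detector settings.
5. Trace the labeled axons. For each zone, divide total axon length by total imaged volume to obtain a density.
6. Divide outer density by inner density within each mouse. Absolute densities depend on how many neurons took up virus, whereas the ratio largely cancels this variation.
7. Summarize the ratios with the mouse as the unit of replication, since stacks from one brain share an injection.

A ratio reliably greater than one indicates denser innervation of the outer zone. The result can be reported as the distribution of layer 6 feedback from the injected part of visual cortex.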